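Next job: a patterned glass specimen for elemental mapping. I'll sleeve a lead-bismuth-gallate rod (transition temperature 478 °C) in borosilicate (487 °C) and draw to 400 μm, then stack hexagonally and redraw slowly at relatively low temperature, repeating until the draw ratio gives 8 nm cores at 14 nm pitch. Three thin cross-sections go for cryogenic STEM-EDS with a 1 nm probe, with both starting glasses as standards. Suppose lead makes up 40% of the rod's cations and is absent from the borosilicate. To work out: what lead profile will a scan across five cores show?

The draw ratio predicts 8 nm plateaus at 40% lead, separated by 6 nm lead-free gaps. However, the heat that lets the glasses flow also lets them interdiffuse, and only about 5 nm of movement would largely erase that pattern.

Drawing requires temperatures well above both transitions. At a viscosity of roughly 10⁶ to 10⁷ Pa·s, a viscosity-based estimate gives diffusivities of order 10⁻¹⁸ to 10⁻¹⁷ m²/s. Ten to a hundred seconds near final size then gives roughly 5 to 50 nm of movement, and lead may move faster than the network. Preserving sharp cores would need about 10⁻²⁰ m²/s or less. Drawing slowly offsets much of the benefit of drawing cooler.

Section thickness and tilt could add blur, but a thin, aligned section should resolve a 14 nm pitch. Cryogenic imaging limits beam-driven migration but cannot undo furnace mixing, which neither standard will reveal.

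The scan will therefore most likely show a nearly flat profile or a weak ripple, with substantial lead between the nominal cores and no 40% plateaus. Cores occupy about 30% of the area, so the level should be roughly 12% of cations, assuming similar cation densities. Sections from earlier, coarser draws would establish the smallest pitch that survives.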